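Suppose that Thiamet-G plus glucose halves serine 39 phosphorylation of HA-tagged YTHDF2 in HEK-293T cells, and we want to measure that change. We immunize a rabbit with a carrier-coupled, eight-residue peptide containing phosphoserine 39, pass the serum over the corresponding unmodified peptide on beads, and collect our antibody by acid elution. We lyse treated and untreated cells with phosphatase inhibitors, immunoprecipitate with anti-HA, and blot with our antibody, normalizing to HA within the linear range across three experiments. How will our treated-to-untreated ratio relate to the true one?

The unmodified peptide captures antibodies that bind without the phosphate, while the phosphospecific ones flow through. By collecting the acid eluate, we keep the wrong fraction. Recognition of unphosphorylated YTHDF2 is thus the very property we have selected, and our blot will largely report total protein. After normalizing to HA, we will obtain a ratio near 1 instead of the true 0.5, or even above 1 if the phosphate hinders binding. We should instead keep the flow-through, bind it to phosphopeptide beads and elute from those. Before measuring again, we should confirm that the signal disappears with phosphatase treatment and with an S39A mutant.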